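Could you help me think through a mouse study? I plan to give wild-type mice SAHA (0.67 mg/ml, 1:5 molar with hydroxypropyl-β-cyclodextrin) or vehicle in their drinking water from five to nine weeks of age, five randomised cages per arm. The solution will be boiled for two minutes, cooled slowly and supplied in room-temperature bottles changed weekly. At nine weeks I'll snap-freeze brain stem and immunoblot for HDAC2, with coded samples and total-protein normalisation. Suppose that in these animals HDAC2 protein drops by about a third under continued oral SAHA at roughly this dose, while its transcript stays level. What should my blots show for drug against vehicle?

The first thing to consider is whether the mice will receive the intended dose. A mouse of about 20 g drinking 3–4 ml a day would take in roughly 100–130 mg/kg. SAHA dissolves poorly in water, so you might worry about losing it during boiling or over a week in the bottle. However, the brief heating and slow cooling are there to get it into the cyclodextrin complex, and the fivefold molar excess helps keep it dissolved. Hydroxamic acids hydrolyse slowly in near-neutral water, so neither step should remove enough to matter. The bottles also stay on until collection, which gives you the continued exposure your supposition requires.

Next comes what the blot measures. An unchanged transcript doesn't hold protein constant, because translation or degradation can change independently, and the antibody reports the protein that is present. SAHA bound in the active site won't mask HDAC2 on a denaturing gel. Total-protein normalisation is also a good choice here, since an HDAC inhibitor could shift an individual housekeeping protein.

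A drop of one third is modest but measurable with exposures in the linear range. If variation between cage means is roughly 15%, five cages per arm give a standard error on the difference of about ten percentage points, so the effect would be around three times that. Treat the cage as the unit of analysis and put both arms on each gel.

Your blots should therefore show the HDAC2 band at its usual position, about 55–60 kDa, in both arms, but weaker with SAHA. After normalisation, expect the drug group to average about 0.65–0.70 of vehicle, possibly with some overlap between individual mice.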